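# When the native MS buffer is also the reaction buffer

When you follow an enzyme reaction continuously by direct-infusion native mass spectrometry, the spray buffer must also support catalysis. Ammonium acetate, the usual choice, inhibits iron-sulfur cluster assembly on *E. coli* IscU driven by the cysteine desulfurase IscS. Using it by default, you could mistake a buffer effect for slow or inactive proteins.

IscS loses much of its desulfurase activity in ammonium acetate, which probably contributes. One possible explanation is that acetate competes for the cysteine site on IscS or for ferrous iron. Alternatively, part of the problem may be common to ammonium buffers, such as weak buffering or faster cluster loss. Assembly does proceed in ammonium formate, but gives less optical cluster signal than a typical Tris/NaCl recipe. Buffer, salt and IscU concentration all differ between the recipes, so the shortfall cannot be assigned to formate itself.

Before interpreting MS kinetics, benchmark the reaction optically. Follow absorbance at 456 nm anaerobically for about 25 minutes in 200 mM ammonium acetate, in 200 mM ammonium formate, and in 50 mM Tris with 150 mM NaCl. Use a measured pH of 8.0 and identical protein and reagent concentrations throughout. This shows the net cost of each volatile buffer, whether from slower assembly or faster decay.

For continuous infusion, the first thing to try is anaerobic 200 mM ammonium formate, pH 8.0, with 10 µM zinc-depleted IscU, 0.2 µM IscS, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. Copy this working recipe whole before varying its parts. The cluster decays over time in formate, and a species' share of the MS signal need not equal its share in solution. Read the MS time course as a trend to check against the optical one, rather than as a yield or true rate.

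Acetate also inhibits some other enzymes that, like IscS, use pyridoxal phosphate. Don't assume that the inhibition carries over to lower acetate concentrations or other cluster assembly systems. Check activity in the intended spray buffer first.

Ammonium acetate is still right for measuring IscS–IscU binding without turnover. It also works for spraying cluster already assembled. You can therefore run the reaction in Tris/NaCl and exchange timed samples into 250 mM ammonium acetate, pH 8, although loosely bound iron may be lost during exchange.

Let the optical comparison decide. If acetate matches Tris/NaCl, keep it. If formate clearly beats acetate, infuse the reaction in formate. If both lag equally, react in Tris/NaCl and exchange timed samples for spraying.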